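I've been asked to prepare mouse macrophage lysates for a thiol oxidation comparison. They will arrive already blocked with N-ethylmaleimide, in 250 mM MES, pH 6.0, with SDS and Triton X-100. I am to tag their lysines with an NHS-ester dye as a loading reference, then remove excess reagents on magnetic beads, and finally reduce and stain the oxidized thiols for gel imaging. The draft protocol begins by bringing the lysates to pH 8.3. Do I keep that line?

If the beads came first, I would delete it, because SP3 capture with ethanol works well straight from this pH 6.0 buffer, N-ethylmaleimide included. But my dye goes in before the beads, so the labeling has to work in the lysate itself. NHS esters react with unprotonated amines, and very few lysines are unprotonated at pH 6.0. The adjustment therefore has a real job here. I'll bring the blocked lysates to pH 8.3 with an amine-free base, add the dye, and clean up afterward as written.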